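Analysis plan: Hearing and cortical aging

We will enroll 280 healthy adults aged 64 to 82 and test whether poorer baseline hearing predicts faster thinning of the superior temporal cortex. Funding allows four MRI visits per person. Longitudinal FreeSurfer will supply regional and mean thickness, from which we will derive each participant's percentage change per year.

Follow-up will span 7.5 years, with visits every 2.5 years, because slope reliability averages 0.7 to 0.8 at that length and only about 0.25 over two years.

We will calculate reliability as S/(S + E/T). S is adjusted slope variance from comparable long-running cohorts, and E is half the variance of percentage differences between separate-day rescans. T, the summed squared deviations of visit times from their mean, is 31.25.

Since mean thickness offers little reliability advantage over a typical region, superior temporal thickness will be the primary outcome.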